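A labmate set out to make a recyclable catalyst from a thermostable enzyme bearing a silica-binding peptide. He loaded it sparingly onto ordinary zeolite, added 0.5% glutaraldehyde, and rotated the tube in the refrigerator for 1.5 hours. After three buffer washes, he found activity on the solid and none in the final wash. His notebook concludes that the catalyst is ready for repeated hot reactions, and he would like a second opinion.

His conclusion does not follow, because the peptide would have survived those washes without any crosslinker. More importantly, he probably needs about twenty times as much glutaraldehyde. Ordinary zeolite supplies no amines, so the reversibly bound molecules become permanently held only when joined into a network. Low loading, refrigeration and mild acidity probably all slow that process. Once exposed to an eluent, his catalyst might keep only half the activity of a thoroughly crosslinked one.

He should start again with about 20 µg of enzyme per 5 mg of zeolite, washed in 50 mM phosphate at pH 6. The pellet goes into 100 µL of 10% glutaraldehyde. Multiplying final volume by target concentration and dividing by stock concentration gives 40 µL of a 25% stock, to which he adds 60 µL of buffer. Rotation for 1.5 hours at 4 °C is followed by three 500 µL buffer washes. Clumping is normal and helps recovery, although it may hinder substrate entry.

Next, he should try to remove the enzyme. An aliquot receives three room-temperature treatments of five minutes each with 1 M betaine, pH 6. An uncrosslinked sample, handled identically, should give up its enzyme. He then assays the input, the eluates and the remaining solid. Eluted activity means that more crosslinking is needed. If the fractions add up to less than the input, he should suspect inactivation or slow diffusion instead.

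Finally, he should measure successive cycles with his real substrate, retaining the uncrosslinked sample because it can be the better performer for a while.

Support for 10%, understood as the final content, is limited to a few thermostable glycosidases, and how weaker treatments fare during reuse is unknown. Given enough enzyme, he should cover 0.5% to 10% and take the lowest dose that prevents elution and preserves activity. A fragile enzyme, an aminated support, or longer, warmer or more alkaline conditions would require a new titration.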